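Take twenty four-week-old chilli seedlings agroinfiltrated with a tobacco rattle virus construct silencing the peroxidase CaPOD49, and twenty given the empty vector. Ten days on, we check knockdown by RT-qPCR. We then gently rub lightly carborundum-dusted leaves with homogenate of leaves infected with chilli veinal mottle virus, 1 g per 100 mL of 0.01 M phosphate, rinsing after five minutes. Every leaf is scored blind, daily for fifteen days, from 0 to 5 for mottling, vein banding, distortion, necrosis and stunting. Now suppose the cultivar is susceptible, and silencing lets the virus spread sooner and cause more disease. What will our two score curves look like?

Let's put days after challenge along the bottom and mean score up the side, and ask whether anything would hide the difference we have supposed.

First, both groups already carry tobacco rattle virus, which can cause mild mottling or stunting, sometimes more with an empty vector. Rubbing can also mark the leaves. To obscure our result, these effects would have to rival the progressive vein banding and distortion of a potyvirus in a susceptible cultivar. They are more likely to add a small background, which our scores at challenge will help us recognize.

Next, is silencing active when we need it? Ten days is fairly early, but we check knockdown then, and silencing normally strengthens and persists in new growth over the following weeks. That covers the time and the tissue in which systemic symptoms develop.

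Finally, could we miss the useful part of the scale? A 1:100 homogenate with carborundum should infect susceptible plants, and five minutes before rinsing is ample because entry occurs during rubbing. Both groups might eventually approach the maximum score, but daily scoring would still capture an earlier rise.

So we draw two roughly S-shaped curves, both near zero for the first few days. The silenced curve lifts first, at a rough guess around days four to seven, and the empty-vector curve follows a little later. The silenced plants stay higher through the rise and probably at day fifteen, giving a larger area under the disease curve, although the gap may narrow as scores level off.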